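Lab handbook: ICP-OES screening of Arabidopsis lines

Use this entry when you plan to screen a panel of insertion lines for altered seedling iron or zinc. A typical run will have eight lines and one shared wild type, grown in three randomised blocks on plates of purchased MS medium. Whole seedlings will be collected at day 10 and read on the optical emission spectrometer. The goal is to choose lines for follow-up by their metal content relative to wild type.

1. **Read the medium's full formulation for citrate, ferric citrate included.** This step matters most. One premix reportedly supplies 50 µM, whereas standard MS supplies none. Citrate reduces iron in 10-day seedlings and can make a mutant's zinc deficit evident when it otherwise would not be. Neither blocking nor dividing by wild type removes an effect that differs between genotypes. If the product has no citrate, keep it and go to step 4.

2. **If citrate is listed or the recipe is unavailable, prepare MS from salts.** This is a practical way to control the dose. Amounts are in mg per litre.
   - The major salts are NH₄NO₃ 1650, KNO₃ 1900, CaCl₂·2H₂O 440, MgSO₄·7H₂O 370 and KH₂PO₄ 170.
   - The trace components are H₃BO₃ 6.2, MnSO₄·H₂O 16.9, ZnSO₄·7H₂O 8.6, KI 0.83, Na₂MoO₄·2H₂O 0.25, CuSO₄·5H₂O 0.025 and CoCl₂·6H₂O 0.025.
   - The iron source is FeSO₄·7H₂O 27.8 with Na₂EDTA·2H₂O 37.3.

3. **Divide one batch into 0, 50 and 100 µM citrate, each at pH 5.7.** A single batch keeps the other nutrients equal. Put every line on all three media and the purchased one in each block.

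4. **Collect at day 10 and near day 13.** Early sampling alone can miss a later deficit. Each of the three replicates takes about 200 younger or 100 older seedlings.

5. **Rinse four times with distilled water, dry three days at 75°C, weigh, digest and measure.** Rinsing removes carried-over medium, and weighing lets you distinguish concentrations from totals.

6. **Compare line-to-wild-type ratios at each age.** Where you ran the series, test the genotype-by-citrate interaction. Matching ratios support keeping the product, while a mismatch confined to it calls for examining other ingredients.

7. **Record each hit with its conditions.** If you could not run a needed series, limit the call to the named product and age. Keep citrate-dependent and late hits on the follow-up list as conditional phenotypes.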